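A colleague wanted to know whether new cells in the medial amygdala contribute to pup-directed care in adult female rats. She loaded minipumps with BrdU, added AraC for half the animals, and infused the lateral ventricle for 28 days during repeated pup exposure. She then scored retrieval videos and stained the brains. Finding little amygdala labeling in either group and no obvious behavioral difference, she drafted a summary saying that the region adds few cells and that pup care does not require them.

Neither conclusion follows from this design. Ventricular BrdU and AraC mainly affect periventricular progenitors and appear to miss the medial amygdala, even over four weeks. Her rats may have been adding cells there that were neither labeled nor suppressed. Support for this limited reach is qualitative, so she should check it in her own preparation.

She should run a pilot with AraC or vehicle in the pumps and give all animals daily intraperitoneal BrdU throughout. Within the conventional 50–200 mg/kg range, she should take the lowest dose that labels reliably without compromising growth.

Better labeling alone will not rescue the behavioral claim. She must also measure knockdown, 1 − (mean AraC count ÷ mean vehicle count), in both the amygdala and a positive control such as the anteroventral periventricular nucleus. A reduction in both justifies proceeding, while a reduction in neither calls for checking dose and delivery. A reduction confined to the control points toward a validated local infusion or another target. For now, her summary should leave both questions open.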